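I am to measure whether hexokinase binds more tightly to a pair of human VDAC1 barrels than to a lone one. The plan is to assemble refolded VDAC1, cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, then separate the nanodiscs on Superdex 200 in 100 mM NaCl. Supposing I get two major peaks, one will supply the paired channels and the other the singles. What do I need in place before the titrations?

I should take the paired channels from the later peak, and count barrels in both pools before titrating. In this preparation, discs with one VDAC1 leave the column ahead of discs with two. If I labeled the tubes on the assumption that more protein means earlier elution, I would swap the samples. Both binding curves could fit beautifully while my conclusion came out backwards.

So I will collect narrow fractions, leave out the overlap, and send each pool for single-particle cryo-EM. Maps at about 7 Å will tell one barrel from two. While waiting, I can remove empty discs and run SDS-PAGE beside known amounts of VDAC1 and scaffold. Twice the VDAC1:scaffold molar ratio gives a provisional average per disc.

A single-channel reference made with the smaller cMSP1D1ΔH5 scaffold would be no shortcut. Those discs mostly hold one barrel, yet they emerge at about the same volume as my pairs will. I will keep the two pools apart and attach each binding constant to the copy number counted in that pool.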